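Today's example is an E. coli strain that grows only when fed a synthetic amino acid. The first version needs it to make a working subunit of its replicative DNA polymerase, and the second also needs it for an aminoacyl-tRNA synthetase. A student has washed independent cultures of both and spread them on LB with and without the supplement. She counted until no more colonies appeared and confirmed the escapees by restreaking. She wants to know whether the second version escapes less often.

Recall when LB counts mislead us. If a strain depends on a wall precursor, such as D-alanine or diaminopimelate, its escapees may build flimsy walls and probably burst before forming colonies. We then need parallel plates containing sucrose and magnesium, because both the frequencies and the comparison between strains can change.

Now look at what these cells lose without their supplement. They lose DNA replication and protein synthesis. Their pathways for making wall precursors are intact, so we have no reason to expect a hidden class of escapees short of wall material. Her LB plates suit the question, and she can analyze them as they are.

For each culture, she divides confirmed escapees by the viable cells plated, which she gets from the supplemented plates after allowing for dilution. Where nothing grew, she reports three divided by the cells plated as a 95% upper bound. She then compares the versions, using the independent cultures to put a confidence interval on their ratio. If the interval for second over first lies below one, the added dependency has reduced escape under these conditions.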